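A repressible promoter is meant to reveal a fungal gene's role by letting us compare one strain with the gene on and off. But the "on" strain can already be defective, possibly from losing native regulation. Comparing it with the wild-type parent exposes the missing part of the effect.

In general, an altered reference hides any change that it shares with the test sample.

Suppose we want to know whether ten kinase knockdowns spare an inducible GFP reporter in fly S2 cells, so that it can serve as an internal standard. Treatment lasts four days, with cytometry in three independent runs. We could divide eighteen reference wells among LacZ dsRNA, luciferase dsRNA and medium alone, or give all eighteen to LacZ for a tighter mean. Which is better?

LacZ-treated cells correspond to the "on" strain, and cells in medium to the parent. A non-targeting dsRNA can itself diminish reporter expression, possibly via one off-target transcript. Knockdowns that diminish it equally would appear harmless, and we would adopt a shifting standard.

Divide the wells, and induce them identically. Unlike the fungal comparison, this one must also separate a faulty sequence from dsRNA exposure generally, hence the second dsRNA. Compare per-cell intensities with untreated cells. Replace a control that alone is low, and keep dose-matched baselines if both fall equally. Only then read "same as control" as sparing the reporter.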